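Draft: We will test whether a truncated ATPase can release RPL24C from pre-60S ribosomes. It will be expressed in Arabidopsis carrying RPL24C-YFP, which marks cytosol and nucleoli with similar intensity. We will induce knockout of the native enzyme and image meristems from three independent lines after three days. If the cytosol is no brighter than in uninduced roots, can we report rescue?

Comments: Success here rests on a composite value failing to rise, which can also happen when its components pull against each other. Bees dividing their time evenly between green and ultraviolet lamps look indifferent, yet most visit green first, probably offsetting this with longer stays in ultraviolet.

Your composite is free plus bound RPL24C, and it can disguise retention much as total time disguises choice. In fact, unrescued Arabidopsis knockouts lose cytosolic RPL24C-YFP, contrary to expectations from yeast and human cells. The loss is unexplained, but a dead enzyme would pass your test.

1. Substitute YFP-NOG1-1, normally nucleolar, whose release is inferred to require RPL24C removal.
2. Include uninduced, unrescued and full-length controls, imaged identically on day three.
3. Require background-subtracted cytosolic gain in unrescued roots, and score rescue as its prevention.
4. Confirm by mass spectrometry, using callus six days after induction, that the truncation prevents RPL24C enrichment on cytosolic 60S particles.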